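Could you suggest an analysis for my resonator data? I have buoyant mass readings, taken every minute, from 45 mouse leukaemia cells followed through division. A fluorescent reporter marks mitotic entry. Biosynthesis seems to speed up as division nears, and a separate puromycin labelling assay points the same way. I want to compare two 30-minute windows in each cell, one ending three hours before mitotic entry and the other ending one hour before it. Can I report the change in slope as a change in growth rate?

Yes, you can compare the slopes directly. The time to distrust such a rise is just after mitotic entry, when animal cells swell and the solutes that accompany the water can register as mass. A window in that period needs remeasuring with swelling inhibited, along with a check that the inhibitor leaves translation unchanged. Your later window closes a full hour before entry, so mitotic swelling cannot contribute to either slope, and you need no inhibitor arm.

Align each trace to the reporter's entry time and fit a straight line to mass against time in each window. Divide each slope by the mean mass in that window, since a larger cell gains more per minute even at the same relative growth rate. Then divide the later rate by the earlier rate for each cell.

Report the mean ratio with a confidence interval, showing the individual cells and the days on which they were run. Describe it as the change in net growth per unit mass, and present the puromycin result alongside as a separate measure of translation.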